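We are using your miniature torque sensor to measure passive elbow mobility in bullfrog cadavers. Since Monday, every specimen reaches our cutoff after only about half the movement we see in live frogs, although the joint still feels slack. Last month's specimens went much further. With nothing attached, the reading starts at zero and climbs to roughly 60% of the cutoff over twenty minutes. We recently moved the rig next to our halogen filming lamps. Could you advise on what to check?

The likeliest cause is thermal zero drift from the halogen lamps. If the unloaded reading climbs to 60% of your cutoff, the joint only has to supply the remaining 40%, which would explain stopping while it still feels slack.

To confirm this, let the rig cool, power the electronics for 30 minutes with the lamps off, then zero and log the unloaded output for 20 minutes. Switch the lamps on and log for another 20. A flat trace that then climbs, and slowly recovers when you shade the sensor, points to heat. An immediate jump at switch-on suggests electrical interference, so separate the sensor cable from the lamp leads and dimmers, and use another mains circuit.

For heat, move the rig back or change to LED lighting. If the halogens must stay, move them further away, put a foil-faced shield around the sensor and mount with an air gap, and let the reading settle before testing. Keep the amplifier shaded too. Zero before each trial with the fixture fitted but no joint load, and recheck unloaded afterwards. A reasonable target is a change of less than 2 to 5% of your cutoff. Please don't raise the cutoff to compensate, as the offset changes with time.

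If it still drifts with the lamps off, the move may have strained a cable, loosened a connector or preloaded the mount. Reseat these and check that everything is dry. Then hang a known mass from a horizontal lever in both directions (10 g at 50 mm gives 4.9 N mm), staying within the sensor's rating. If drift persists or the calibration is off, send us the logs and serial number, as it may have been overloaded.

Treat the measurements since Monday as suspect and repeat them where possible. The lamps can also dry and stiffen frog tissue, so keep specimens moist with amphibian Ringer's solution, and use fresh ones if any have dried out.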